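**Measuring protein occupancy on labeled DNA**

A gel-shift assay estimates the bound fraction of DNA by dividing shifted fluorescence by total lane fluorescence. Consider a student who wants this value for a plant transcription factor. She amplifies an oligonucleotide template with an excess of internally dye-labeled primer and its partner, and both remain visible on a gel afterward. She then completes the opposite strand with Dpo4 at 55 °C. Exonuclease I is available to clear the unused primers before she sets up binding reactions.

The usual shortcut is to add exonuclease to the same tube, but Dpo4 keeps working at 37 °C and can extend briefly paired primers into nuclease-resistant dimers. Labeled dimers lacking the binding site inflate total fluorescence, making occupancy look too low. Column-purify immediately after fill-in to remove polymerase and dNTPs, restore a magnesium-containing buffer, and then digest. Reserve direct addition for PCR products with no detectable primers. Because the extent of dimer formation has not been quantified, inspect a protein-free lane for short products before calculating occupancy.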